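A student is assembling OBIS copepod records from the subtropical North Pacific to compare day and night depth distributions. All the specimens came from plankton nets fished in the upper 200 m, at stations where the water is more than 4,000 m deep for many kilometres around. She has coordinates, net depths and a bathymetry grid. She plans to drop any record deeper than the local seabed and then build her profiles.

Begin with a sample taken at height h above the true bottom. With depths positive downward, recorded sampling depth minus grid depth is d = −h + e, where e combines the effects of depth, position and grid errors. Deletion occurs when d > 0, which requires e > h.

For bottom samples, h is nearly zero, so tiny errors suffice. This may help explain why shelf-heavy compilations can lose about half their records with depths, even when a coarse contour check rejects almost none. Such data need the two checks reported separately.

Here, however, h exceeds 3,800 m. Ordinary errors cannot bridge that distance, and a slightly misplaced station still lies over deep water. A positive d would therefore indicate a gross mistake, such as corrupted coordinates.

The student should proceed as planned. She can extract each pixel depth, drop rows with d > 0, report the number removed, and build her profiles. Losses are inconsistent across collections, so she should confirm that her own count is close to zero.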